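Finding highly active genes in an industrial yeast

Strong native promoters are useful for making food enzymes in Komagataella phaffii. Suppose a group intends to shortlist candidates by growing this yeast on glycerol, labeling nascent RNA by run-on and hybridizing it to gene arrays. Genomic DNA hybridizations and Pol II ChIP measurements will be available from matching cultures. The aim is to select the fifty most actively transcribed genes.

Before ranking anything, plot run-on and Pol II ChIP against ORF length, separately for each probe design. Use z-scores of log2 values, with run-on first normalized to genomic DNA and averaged across replicates.

The reason is that in Saccharomyces cerevisiae growing exponentially in YPD, radioactive run-on signal on macroarrays declines with length more steeply than ChIP signal, despite DNA normalization. A simple ranking there favors short genes in a way that cannot safely be read as promoter strength. Whether Komagataella on glycerol behaves likewise is unsettled, so the plot decides the treatment. Matching trends mean that the ordinary values can be ranked directly.

The pattern to watch for is a run-on trend that descends faster than the ChIP trend. On finding it, fit a lowess curve to each assay within each probe class, initially with a 20% span. From every run-on score, subtract the run-on fit minus the ChIP fit at that gene's length. Multiply by the original log2 run-on standard deviation, restore the mean and take the antilog. Select the fifty genes from the adjusted ranking, and report their unadjusted ranks alongside.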